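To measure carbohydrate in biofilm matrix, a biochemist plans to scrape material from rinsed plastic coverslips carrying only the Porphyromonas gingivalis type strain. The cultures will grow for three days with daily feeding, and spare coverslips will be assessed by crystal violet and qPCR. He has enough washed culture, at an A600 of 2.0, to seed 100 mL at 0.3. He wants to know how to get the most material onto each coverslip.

Begin by accounting for the cells. The harvest equals what was seeded, plus net growth, minus what leaves with the spent medium and the rinse. Over three days, growth can far exceed a small inoculum, since seven doublings multiply it more than a hundredfold. Losses can also cancel almost any inoculum, since two three-quarter exchanges leave only a sixteenth of the original liquid and the rinse removes loose deposits. Firmly attached cells largely escape both.

The harvest therefore depends chiefly on cells attaching and multiplying in place. Using all the stock assumes that crowding does no harm to this process. Yet this strain can leave less biofilm when seeded densely, and sometimes leaves none, whereas an A600 of 0.01 establishes well. He should start there.

1. Hold brain heart infusion with hemin and menadione under anaerobic conditions for at least 48 hours.
2. Wash a 48-hour anaerobic culture once with PBS, suspend it in this medium and measure its A600.
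3. Apply V = 0.01 × final volume ÷ stock A600. At 2.0, he needs 0.5 mL of stock and 99.5 mL of medium.
4. Seed treated coverslips and incubate anaerobically for 72 hours, renewing about three-quarters of the liquid daily.
5. Rinse gently in PBS once, then scrape.

This accounting shows why a light start can suffice, but it does not explain why a heavy one fails. That effect has no established cause or size and comes from one laboratory. He can verify it with three independent cultures, each seeded at 0.003, 0.01, 0.03, 0.1 and 0.3. The deciding measure is crystal violet after rinsing, less a medium-only coverslip. Species-specific qPCR is supporting evidence because it also registers dead cells and matrix DNA.

A poor harvest from turbid wells calls for a lower density first. A poor harvest from clear wells calls for checking viability and anaerobiosis. Changing the strain, medium, surface or duration calls for a fresh comparison.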